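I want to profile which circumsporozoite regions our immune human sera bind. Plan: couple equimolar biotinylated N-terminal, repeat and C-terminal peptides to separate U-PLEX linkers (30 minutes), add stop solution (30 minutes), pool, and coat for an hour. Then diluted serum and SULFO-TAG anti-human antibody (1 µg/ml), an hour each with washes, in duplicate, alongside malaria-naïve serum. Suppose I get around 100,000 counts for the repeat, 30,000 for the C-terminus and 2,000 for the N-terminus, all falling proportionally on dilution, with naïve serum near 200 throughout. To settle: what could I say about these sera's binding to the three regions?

Each peptide reaches its spot through a different linker, so unequal loading could in principle look like a difference in antibody binding. How unequal would it need to be? After subtracting background, the repeat signal is about 3.3 times the C-terminal signal and 55 times the N-terminal signal. Erasing even the smallest gap would take a more than threefold difference between linkers.

That is implausible here. The linkers all capture biotin by the same chemistry and are designed to be interchangeable, differing in which spot they address. The peptides are supplied at equal molarity for equal times, and stop solution blocks spare sites before pooling, preventing peptides from loading onto the wrong linker. Differences of even a few tens of percent would shift the ratios a little and leave the order intact.

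Proportional decreases on dilution show that the readings are in the linear range, with no spot at its binding ceiling. Naïve serum near 200 throughout shows that none of the linker and peptide combinations is especially sticky.

I could therefore say that these sera bind all three regions, with a clear ranking. The repeat dominates at about 500 times the naïve signal, the C-terminus is strongly recognised at about 150 times, and the N-terminus is weakly but clearly recognised at about 10 times. I will run the plan as written and report background-subtracted counts at a common dilution as relative binding to each peptide.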